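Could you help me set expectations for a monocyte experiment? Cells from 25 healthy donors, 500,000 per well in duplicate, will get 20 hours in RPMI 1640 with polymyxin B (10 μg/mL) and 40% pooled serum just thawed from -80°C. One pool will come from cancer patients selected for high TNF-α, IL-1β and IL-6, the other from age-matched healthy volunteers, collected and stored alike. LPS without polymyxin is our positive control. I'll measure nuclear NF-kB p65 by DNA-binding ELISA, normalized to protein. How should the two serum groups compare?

The natural expectation is more nuclear p65 in monocytes given the cancer serum. TNF-α and IL-1β both trigger IκB degradation, freeing p65 to enter the nucleus, and you have selected that pool for high levels of both. IL-6 signals mainly through STAT3, so it should contribute less directly.

The feature most likely to undo this is the 20-hour endpoint. After a cytokine pulse, nuclear p65 usually peaks within roughly an hour, then falls as IκBα and A20 are made. To erase the difference, though, that feedback would have to return the cancer-serum cells fully to the control level. Your cells remain in 40% serum throughout, with no washout, and activated monocytes can supply further cytokines themselves. Continued stimulation generally leaves a lower, persistent level of NF-κB activity. The late harvest is therefore more likely to shrink the gap than remove it. Even elevated serum cytokines are usually well below the doses used for recombinant stimulation, which is another reason to expect a moderate response.

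The rest of the design supports the comparison. Polymyxin B limits any contribution from stray endotoxin, while its own effects, adherence to plastic and serum thawing are shared by both groups. Donors will vary considerably in baseline activity, so average the duplicates and compare the two sera within each donor, giving 25 pairs. That tests how consistently monocytes distinguish these two particular pools.

I would keep the original expectation: p65 DNA binding per microgram of nuclear protein should be higher on average with the cancer pool than with the healthy pool, though perhaps not in every donor and probably below your LPS control. The fold change will have to come from the experiment.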